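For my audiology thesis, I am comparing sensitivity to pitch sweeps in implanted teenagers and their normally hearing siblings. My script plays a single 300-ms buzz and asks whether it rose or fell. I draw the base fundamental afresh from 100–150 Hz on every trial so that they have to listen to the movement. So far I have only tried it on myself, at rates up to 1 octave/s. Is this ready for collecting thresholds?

Not yet. Randomizing makes overall pitch uninformative, but people still answer "rose" when it is high, which distorts thresholds. Use three buzzes spanning one frequency range: a model, followed in either order by its repeat and its reversal. Have them pick the mismatch.

Extend rates to about 11 octaves/s, because young implant users often need around 2.5. Fit each target direction with generous lapse allowances, and report the rate where d′ = z(P_rising) + z(P_falling) = 0.77, z being the inverse normal. Evidence for these numbers is limited, so pilot with both groups.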